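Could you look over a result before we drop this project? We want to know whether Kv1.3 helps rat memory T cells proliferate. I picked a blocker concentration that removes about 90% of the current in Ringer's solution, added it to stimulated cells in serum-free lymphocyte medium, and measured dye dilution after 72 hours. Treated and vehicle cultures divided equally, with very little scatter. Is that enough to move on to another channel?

For now, call it inconclusive. A dose that works in Ringer's can lose much of its effect in medium within minutes, even without serum, and underdosed cultures can give beautifully tight replicates.

First find out how much block your cultures had. Prepare a series from your present dose to several tens of times higher, each in fresh Ringer's, in your medium warmed for 15 minutes at 37°C, and in medium kept with T cells for 72 hours. Apply these to voltage-clamped cells expressing Kv1.3, alongside drug-free medium controls. Percentage block is 100 × (1 − current with drug / current without drug).

Evidence for such losses is narrow, so your compound may hold up. If it does, keep your dose and trust the null. Otherwise, repeat the proliferation assay up to a concentration that still blocks strongly at 72 hours, and see whether division tracks block. At raised doses, include a second blocker, a viability check, and cells that lack Kv1.3 but carry related channels. Move on if division persists despite verified block.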